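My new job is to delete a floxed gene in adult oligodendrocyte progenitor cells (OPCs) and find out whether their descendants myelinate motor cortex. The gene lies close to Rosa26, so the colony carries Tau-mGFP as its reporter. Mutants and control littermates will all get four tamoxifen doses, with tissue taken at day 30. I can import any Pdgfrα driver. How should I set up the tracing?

People will ask whether tamoxifen itself affects myelination, but both groups get the same course.

What needs thought is that one half of a labeling system has been dictated to me, and I'm tempted to pick the other half on how it performs elsewhere. What lights up depends on both where the recombinase acts and where the reporter can be expressed. Change the partner, and previously invisible activity may show.

The tempting choice is the Kang BAC Pdgfrα-CreER line, which reaches about 90% of OPCs and is specific with Rosa26-YFP. With my reporter, it spreads GFP across the CNS until individual cells are lost. That rests on one laboratory's experience, and recombination in neurons is only a candidate explanation, but I'd risk having no fates to score. Dropping to one dose or collecting at day 7 doesn't avoid it.

So I'll import the Rivers Pdgfrα-CreERT2 line, which recombines about 45–50% of OPCs at other loci, and check for resolvable cells at days 7 and 30 alongside vehicle and Cre-negative controls. I'll score GFP-positive cells as OPCs if PDGFRα-positive, premyelinating if negative without internodes, and myelinating if they have internodes.

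Partial deletion could hide an effect, so I'll confirm with Kang mice carrying no Tau-mGFP. They'll drink 0.2 mg/mL EdU from day 7 for about 24 days. Once I've verified that nearly all OPCs are labeled, I'll compare densities of EdU-positive, CC1-positive cells.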